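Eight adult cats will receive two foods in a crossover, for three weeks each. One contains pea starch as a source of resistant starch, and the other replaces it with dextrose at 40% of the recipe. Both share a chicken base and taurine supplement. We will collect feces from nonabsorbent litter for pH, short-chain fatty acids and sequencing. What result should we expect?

These foods differ in two large ways, because removing one component means filling its place. If the filler upsets the animal, the comparison measures that upset along with the intended effect.

Here the filler is dextrose. In dogs, about 45% can cause diarrhea, probably by pulling water into the gut, along with higher fecal pH, lower fatty acids and different bacteria. If cats respond similarly, pea starch will look strongly prebiotic even if it does nothing.

That apparent benefit could simply reflect a sick control. The canine evidence is mixed, and in cats this is only a suspicion, so settle it as follows.

1. Pilot both foods, recording stool scores, fecal dry matter, intake and weight. Do not rely on collected fecal mass, since liquid stool gets lost.
2. If the sugar food loosens stools, rebuild it with pregelatinized starch and pilot it again.
3. Add an intermediate level of resistant starch, allowing that differences between tolerated foods may be small.
4. In the main trial, review stool quality first, and compare fermentation only among foods that the cats tolerate.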